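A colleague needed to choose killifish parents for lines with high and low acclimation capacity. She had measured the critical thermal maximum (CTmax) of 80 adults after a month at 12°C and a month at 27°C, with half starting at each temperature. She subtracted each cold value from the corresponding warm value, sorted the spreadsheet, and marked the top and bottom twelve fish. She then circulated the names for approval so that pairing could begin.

The selection should be redone within each starting group. A killifish that has been acclimated and tested warm can retain about a degree of extra tolerance after a month of cold, while previous cold has little apparent effect on warm values. Warm starters thus get smaller scores and may crowd the low line for reasons unrelated to their genes. Equal group sizes do nothing to prevent this.

First, tabulate the chosen parents by starting temperature. Next, fit `CTmax ~ temperature * order + log(mass) + sex + (1 | fish)`, allowing unequal variances if needed. Leave out period, which duplicates the interaction. Estimate the gap between orders at 12°C and separately at 27°C, with confidence intervals. A gap confined to 12°C suggests lingering warm history, although time effects remain possible.

Then take the highest six and lowest six from each group, so both lines have the same mix of histories. If the cold gap appears, report average capacity from first-month measurements only. Screen the offspring cold first, alongside constant-temperature controls.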